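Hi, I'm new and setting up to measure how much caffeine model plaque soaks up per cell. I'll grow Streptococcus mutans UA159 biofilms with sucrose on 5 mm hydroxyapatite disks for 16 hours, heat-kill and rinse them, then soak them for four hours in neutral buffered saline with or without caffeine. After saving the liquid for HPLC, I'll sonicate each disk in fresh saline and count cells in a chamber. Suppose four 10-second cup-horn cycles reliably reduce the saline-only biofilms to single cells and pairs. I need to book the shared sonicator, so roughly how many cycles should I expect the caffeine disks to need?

The sonication needed depends mainly on what holds the biofilm together. In sucrose-grown Streptococcus mutans, that is largely insoluble glucan, with contributions from extracellular DNA and protein. Both sets of disks are grown and heat-killed identically before meeting caffeine, so they enter the soak with equivalent matrices. Any difference would have to develop during those four hours.

A biological effect is unlikely. Caffeine might alter growth or glucan production in a living biofilm, but these cells are dead, and the saline supplies no sucrose for any surviving glucosyltransferase to use. Whatever toughening or loosening the heat causes is already reflected in the four cycles needed by the controls.

A chemical effect also has little to work with. Caffeine is a small molecule that is essentially uncharged at neutral pH. It does not covalently cross-link polymers, bridge them as multivalent ions do, or appreciably chelate calcium. It can associate weakly with aromatic groups in proteins and DNA, which may contribute to uptake, but that should barely change the cohesion of a glucan network. The buffer prevents a pH shift that could attack the hydroxyapatite, and swelling during the soak is common to both groups.

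Finally, sonication takes place in fresh saline, so the small amount of caffeine carried over should not affect cavitation. Singles and pairs are adequate for chamber counting, and giving both groups the same treatment keeps the per-cell comparison fair.

Expect the caffeine disks to need the same four 10-second cycles, or 40 seconds of active sonication per disk. Book the same time per disk as for the saline controls, including your usual rests and handling. It is very unlikely that caffeine will change the requirement.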